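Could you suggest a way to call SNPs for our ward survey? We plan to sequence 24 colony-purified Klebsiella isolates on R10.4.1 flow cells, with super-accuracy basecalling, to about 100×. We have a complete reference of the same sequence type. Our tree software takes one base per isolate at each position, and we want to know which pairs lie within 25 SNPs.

Getting to one base per position means that something must dispose of the calls that look mixed. Any rule modelled on the typical true case will also remove true cases that present oddly, and you never see them go. Immunologists meet this with Thetis cells: requiring the usual marker, RORγt, excludes many members of a subset that makes little of it.

For you, the required marker would be a homozygous label. A real SNP rejected in all its carriers shrinks distances, while one rejected in only some creates false differences if absence is read as reference. Either could move a pair across your cutoff.

Clair3's `--haploid_precise` does silently discard well-supported SNPs that it labels heterozygous, for unknown reasons. Admitting all such calls adds more errors than it fixes. So map to your reference, run Clair3 with that option, and call the same alignments with PACU or BCFtools. Filter each separately, starting near 0.8 allele frequency, and keep repeats that map uniquely at normal depth. Pool both callers' sites, since Clair3's list omits anything dropped in every carrier. Recount bases in every isolate, assigning N unless both strands show a clear majority. Validate some isolates against Illumina, and cross-check pairs near 25 SNPs with polished assemblies.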